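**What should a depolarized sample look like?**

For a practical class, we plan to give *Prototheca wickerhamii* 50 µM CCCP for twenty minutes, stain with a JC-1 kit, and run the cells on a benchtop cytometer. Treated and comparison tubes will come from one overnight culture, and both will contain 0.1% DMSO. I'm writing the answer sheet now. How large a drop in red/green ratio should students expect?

**Best answer**

The solvent is the usual suspect, but it is matched between your tubes and won't explain a difference.

The weak point is predicting an indicator's behaviour from what a treatment does to its target. That works only if the indicator follows the target in the cells concerned, which a kit developed elsewhere cannot guarantee. Your students could do everything correctly and then conclude that they had swapped tubes, or that an uncoupler charges mitochondria up.

Don't promise a drop. In *P. wickerhamii*, CCCP can produce a marked rise in the JC-1 ratio, the change normally called hyperpolarization. This is known from just one strain and protocol, and neither its cause nor its typical size is established.

Before printing the sheet, try vehicle and several CCCP concentrations under the exact class conditions, subtracting the background of unstained cells. If CCCP clearly lowers the ratio, you can provisionally teach the usual interpretation. If it doesn't, the expected answer should be that the assay has failed its validation. For a rise, have students write: "CCCP increased the ratio. This may reflect mitochondrial perturbation, but does not establish whether or in which direction the potential changed."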